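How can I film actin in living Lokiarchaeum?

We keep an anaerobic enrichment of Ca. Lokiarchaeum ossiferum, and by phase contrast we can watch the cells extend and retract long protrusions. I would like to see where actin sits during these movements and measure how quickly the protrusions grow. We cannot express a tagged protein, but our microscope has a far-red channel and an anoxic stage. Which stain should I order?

Most people would try SiR-actin or FastAct_X because they work well in eukaryotes, but both barely stain Lokiarchaeum. Performance on eukaryotic actin does not predict labelling here. Order the original SPY650-FastAct, without the X, which lights up cell bodies and moving protrusions. Dilute it 1:1,000 into the culture, seal the chamber anaerobically, and wait at least three hours before filming.

Expect this stain to roughly halve protrusion growth speed, although that estimate is thinly supported. Use fluorescence to locate actin, and take your speeds from phase contrast movies of an unstained aliquot.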